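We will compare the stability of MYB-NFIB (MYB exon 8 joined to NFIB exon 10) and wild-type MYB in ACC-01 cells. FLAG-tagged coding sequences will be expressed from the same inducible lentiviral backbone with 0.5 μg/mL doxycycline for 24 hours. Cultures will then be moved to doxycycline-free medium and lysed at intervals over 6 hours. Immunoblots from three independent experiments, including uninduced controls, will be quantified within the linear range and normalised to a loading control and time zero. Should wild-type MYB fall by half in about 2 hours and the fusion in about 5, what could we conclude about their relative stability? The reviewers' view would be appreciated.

My first thought is that washing out doxycycline doesn't stop translation. Residual drug and existing mRNA will sustain synthesis for a while, so each curve combines shut-off with protein loss. Could that create the difference? The cells, backbone and induction are the same, so the shut-off should be similar. Wild-type MYB halving in 2 hours also tells me that its synthesis must have halved at least that quickly. A shared tail of synthesis therefore cannot explain the fusion taking 5 hours. It would lengthen both times and tend to compress their ratio: as a rough illustration, a common 1-hour delay would mean true half-lives of 1 and 4 hours.

I next wonder whether the two mRNAs decay differently. To explain the whole gap, the fusion transcript would have to persist roughly two to three times as long, or more. Losing the MYB 3' untranslated region can stabilise native fusion transcripts, but these constructs carry only coding sequences with the same vector untranslated regions. A coding-region effect that large is possible but less likely than a protein effect, especially as the fusion lacks the C-terminal region that promotes MYB turnover.

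I would conclude that MYB-NFIB is more stable than wild-type MYB when expressed this way in ACC-01 cells. I would report 2 and 5 hours as apparent half-lives after washout, which are upper limits on the true values, and treat the 2.5-fold difference as approximate. A pulse-chase would be needed only to claim absolute degradation rates.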